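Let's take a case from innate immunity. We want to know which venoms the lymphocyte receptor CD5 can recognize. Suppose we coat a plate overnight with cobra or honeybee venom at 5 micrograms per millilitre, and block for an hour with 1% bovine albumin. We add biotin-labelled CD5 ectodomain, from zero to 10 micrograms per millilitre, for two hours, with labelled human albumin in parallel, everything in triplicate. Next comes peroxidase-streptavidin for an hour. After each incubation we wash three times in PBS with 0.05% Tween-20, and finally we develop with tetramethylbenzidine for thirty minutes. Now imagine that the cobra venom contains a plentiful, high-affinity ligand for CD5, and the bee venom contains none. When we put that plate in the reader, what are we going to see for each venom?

A CD5 molecule entering the well spends two hours above a thin, washed layer of venom protein and albumin. In a cobra well it meets abundant ligand and binds. It must then stay through the washes and an hour with streptavidin, which a high-affinity interaction, helped by rebinding to a dense coat, should allow.

During that wait, venom proteases could cut it. They would have to destroy most bound receptor to erase the signal, but cobra venom is generally weakly proteolytic, and only a small adsorbed amount remains after washing and blocking.

In a bee well, CD5 could stick weakly to basic components such as melittin. To mimic real binding, those contacts would have to survive physiological salt, repeated detergent washes and the hour without free CD5. A little background at the highest concentration is plausible, but a strong, saturating curve is unlikely. Labelled albumin provides a useful, though imperfect, gauge of this stickiness.

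The cobra wells should therefore turn blue, or yellow if acid-stopped and read at 450 nm, with absorbance rising with CD5 concentration towards a plateau. The bee wells should stay near the zero-CD5 background, as should the labelled albumin wells for both venoms.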